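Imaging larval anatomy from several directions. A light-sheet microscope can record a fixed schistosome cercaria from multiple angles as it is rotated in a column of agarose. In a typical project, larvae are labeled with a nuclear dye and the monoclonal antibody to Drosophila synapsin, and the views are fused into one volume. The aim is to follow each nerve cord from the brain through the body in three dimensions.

The completeness of the reconstruction is largely decided before embedding. Extra views compensate for shadowing, but they cannot reveal an antigen that no longer binds antibody. Proteinase K, an obvious choice for opening the tegument, compromises synapsin detection, probably by cleaving the epitope. A tubulin counterstain may disguise the damage, since protonephridial cilia remain brilliant after mild digestion that frequently extinguishes the nerves.

Permeabilization should therefore rely on detergent alone. Fix larvae in 4% formaldehyde for 2 hours, rinse in PBSTx (0.3% Triton X-100 in PBS), and incubate for 20 minutes in 1% SDS in PBS. Rinse again and block for about 2 hours. Apply primary antibody overnight at 4 °C, wash for upwards of 2 hours, and apply secondary at 1:400 for another night in the cold. Wash before embedding.

Inspect a few animals on a slide first, looking for neuropil, commissures and two tail cords. Dim labeling calls for tyramide amplification. These recommendations rest on qualitative observations with this one synapsin monoclonal, so evaluate any substitute on digested and undigested samples, one structure at a time.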